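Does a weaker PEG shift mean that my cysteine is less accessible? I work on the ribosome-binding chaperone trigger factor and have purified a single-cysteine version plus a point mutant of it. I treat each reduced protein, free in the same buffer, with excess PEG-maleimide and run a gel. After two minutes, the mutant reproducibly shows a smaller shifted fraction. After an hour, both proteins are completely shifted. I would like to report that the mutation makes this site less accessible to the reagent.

Yes, that is the normal reading, and it applies here. You would need more care if you were inferring compaction of stalled nascent chains, where even cysteines outside the ribosome plateau at partial, construct-specific levels. Less labelling might then reflect only a lower ceiling. Your proteins are free in solution and both label to completion, so the early difference reflects how quickly the site reacts. Calculate shifted/(shifted + unshifted) at two minutes, compare the values directly across replicates, and report the mutant's slower labelling as evidence of reduced accessibility.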